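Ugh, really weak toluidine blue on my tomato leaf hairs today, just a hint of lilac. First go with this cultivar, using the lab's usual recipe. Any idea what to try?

My best bet is that the cuticle is keeping the dye out. Toluidine blue in water barely enters intact hairs, and this cultivar may be better sealed than your usual one.

To check, cut some hairs with a razor and stain them beside a thin petiole section. If the section and cut ends colour well, it's the cuticle. Soak the next samples in 70 to 95% ethanol for 30 to 60 minutes, rinse in water, and stain for 5 to 10 minutes with about 0.01% Tween 20 added so the hairs wet properly. Ethanol can strip gland contents, so use cut, fresh hairs if those matter.

If the section is pale too, make fresh 0.05% dye in buffer at about pH 4.4 to 6.8, since staining weakens in very acidic solutions. If the colour starts strong and then disappears, you're washing it out. Rinse briefly, mount in water and photograph promptly, as alcohol and glycerol both fade it.

Should even the cut ends stay faint beside a good section, the walls may just be thin or low in unesterified pectin. Try 0.02% ruthenium red for pectin, or Calcofluor if you only need outlines. Run the usual cultivar alongside before calling it a real difference.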